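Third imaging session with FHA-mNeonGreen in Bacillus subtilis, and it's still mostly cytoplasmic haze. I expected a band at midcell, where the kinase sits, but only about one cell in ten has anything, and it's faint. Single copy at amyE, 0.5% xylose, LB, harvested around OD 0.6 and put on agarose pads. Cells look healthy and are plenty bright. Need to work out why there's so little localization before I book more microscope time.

My best bet is too much sensor. Xylose at 0.5% is close to full induction, and once the few phosphothreonine sites are occupied, extra protein only adds haze. The possibilities, likeliest first, are:

- The band is buried. Try 0, 0.005, 0.02 and 0.1% xylose with longer exposures, and keep the lowest level clearly above an untagged strain. Dim cells with better contrast would confirm it.
- There is little phosphorylation to detect. Assuming your kinase is PrkC, activity may be low in exponential LB cultures. Try early stationary phase, minimal medium (also less autofluorescent) and a prpC deletion. Image within ten minutes of mounting.
- The domain doesn't suit the targets. FHA domains are selective, particularly three residues after the phosphothreonine, and substrates can diffuse away from the kinase. If the prpC mutant stays diffuse at low induction, try other FHA domains or a tandem copy.
- The fusion is cleaved. Free mNeonGreen gives the same haze, and would call for a new linker or swapping ends.

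Before booking, run the xylose series on a gel without boiling and scan for fluorescence to check expression and cleavage. Blot wild type and the prkC and prpC mutants with anti-phosphothreonine too.

Then image the series in one session, with a membrane dye to see whether your one in ten are simply the cells making septa. Real bands should vanish without the kinase.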